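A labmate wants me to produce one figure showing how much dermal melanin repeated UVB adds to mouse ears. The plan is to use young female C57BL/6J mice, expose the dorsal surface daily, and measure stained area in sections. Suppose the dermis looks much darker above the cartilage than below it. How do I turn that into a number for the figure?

A quick top-minus-bottom number would make the increase look too big. In these mice, repeated UVB leaves the shaded dermis with a lower melanin score than it has in unirradiated animals, so part of that contrast is a decline underneath.

I need matched mice that never get UVB. With epidermis and dermis scored apart, I'll set each surface against the same surface in those mice, and do likewise for both surfaces added together, which tests for an overall gain. My figure will show top, bottom and total, each beside its unirradiated value.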